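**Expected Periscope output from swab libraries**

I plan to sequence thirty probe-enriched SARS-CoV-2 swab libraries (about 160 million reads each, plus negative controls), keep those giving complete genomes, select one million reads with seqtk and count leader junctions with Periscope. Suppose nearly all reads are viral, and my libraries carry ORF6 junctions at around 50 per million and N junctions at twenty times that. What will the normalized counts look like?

If your final table were wrong despite complete genomes and clean negatives, the first place I would look is subsampling, since neither check reveals a junction lost there. At 50 per million, though, you expect about 50 ORF6 reads, and the chance of drawing none is roughly e to the minus 50. Dropout would become important near three per million or below, more than fifteenfold under your stated abundance. With nearly all reads viral, host sequence won't erode that margin.

The other step those checks could miss is amplification of too few starting molecules. A weak swab can yield a complete genome while its ORF6 reads descend from just a handful of fragments. That could add scatter between swabs, and analysing all 160 million reads would not cure it. Selecting complete genomes makes severe bottlenecks less likely, and distinct fragment ends will reveal any exceptions. It doesn't alter the expected counts from libraries with the frequencies you describe.

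You should see about 50 ORF6 and 1,000 N junction reads per sample. Normalized per 100,000 mapped reads, Periscope's sgRPHT, those become about 5 and 100, preserving the twentyfold ratio. Sampling alone gives relative standard deviations of about 14% and 3%, so roughly 95% of values should fall within 3.6 to 6.4 for ORF6 and 94 to 106 for N, before real differences between swabs. Values normalized to local coverage will also depend on depth at each site. One million reads is ample for both junctions.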